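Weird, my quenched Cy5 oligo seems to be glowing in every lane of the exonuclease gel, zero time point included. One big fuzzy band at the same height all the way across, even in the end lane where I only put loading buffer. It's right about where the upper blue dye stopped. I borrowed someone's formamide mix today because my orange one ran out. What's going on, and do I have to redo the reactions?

That is almost certainly xylene cyanol, the upper blue dye in the borrowed mix. It fluoresces in the Cy5 channel, which explains the band in your buffer-only lane.

Your reactions are probably fine. If the products run clear of that band, rescan with the exposure set for them and use this gel, watching for bromophenol blue signal lower down.

If they overlap, rerun leftover reaction in 95% formamide with 10 to 20 mM EDTA and Orange G or no dye. If everything already contains blue mix, change the gel percentage to shift the dye relative to your products. Cleanup risks losing short fragments, so repeat the reactions only if rerunning fails or no sample remains.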